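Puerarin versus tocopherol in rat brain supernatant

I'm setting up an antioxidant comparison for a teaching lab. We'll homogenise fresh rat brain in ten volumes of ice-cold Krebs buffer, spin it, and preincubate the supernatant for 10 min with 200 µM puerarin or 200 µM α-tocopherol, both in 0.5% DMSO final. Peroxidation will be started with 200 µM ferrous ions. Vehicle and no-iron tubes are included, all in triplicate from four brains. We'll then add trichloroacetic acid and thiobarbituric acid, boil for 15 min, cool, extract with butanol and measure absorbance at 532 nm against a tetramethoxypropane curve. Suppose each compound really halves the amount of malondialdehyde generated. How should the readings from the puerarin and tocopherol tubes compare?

The obvious expectation is that the two sets of tubes will read alike. Malondialdehyde forms a pink adduct with thiobarbituric acid, and absorbance at 532 nm is proportional to its amount within the standard curve, so equal reductions should give equal colour.

That could fail if puerarin absorbed at 532 nm, produced a colour of its own on boiling, or blocked formation of the adduct. Puerarin is an essentially colourless isoflavone that absorbs in the ultraviolet, far from the measuring wavelength. It does carry a glucose unit, and sugars can give some colour in this assay, but their yield is low, this one is held by an acid-resistant carbon-carbon bond, and 200 µM is tiny beside the roughly 10 mM glucose in ordinary Krebs buffer. Thiobarbituric acid is normally present at tens of millimolar, so puerarin could neither use it up nor compete appreciably for malondialdehyde. Any iron binding by puerarin that slows peroxidation during incubation is part of the real reduction you have assumed.

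The straightforward expectation therefore holds. Puerarin and tocopherol tubes should agree within replicate scatter, each giving about half the vehicle's iron-induced signal once the no-iron background is subtracted. For example, if vehicle reads 0.85 and the no-iron tubes 0.05, both compounds should read near 0.45, or about 50% inhibition.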